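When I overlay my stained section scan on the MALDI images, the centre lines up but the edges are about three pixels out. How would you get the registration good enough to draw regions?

I'd redo it with an affine transform and landmarks near the edges. A good centre with bad edges usually means a small scale or rotation error, which shifting the overlay can't fix.

Pick 8 to 12 well-spread landmarks on an ion image with clear anatomy, fit them in Fiji's BigWarp or similar, and move the scan onto the MALDI grid so that intensities aren't resampled. The direction of any mismatch tells you what needs correcting:

- Offsets pointing inwards or outwards indicate scale, so check both images' pixel sizes in x and y.
- Offsets running around the centre indicate rotation, which the affine fit will remove.
- Irregular local offsets suggest distortion from staining or using a neighbouring section. Use a thin-plate spline with 15 to 25 landmarks, keeping the warp gentle.

Test a few landmarks left out of the fit, aiming for errors of one MALDI pixel or less. Then draw regions on the stain and shrink them by a pixel to exclude mixed borders. If you can't beat three pixels, use only the interiors of large regions. Avoid aligning on ions you plan to compare, or on signal that has spread beyond the tissue.

Next time, scan the slide before washing off the matrix. The ablation marks show exactly where each pixel was, and etched fiducials will tie that scan to the stained one.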